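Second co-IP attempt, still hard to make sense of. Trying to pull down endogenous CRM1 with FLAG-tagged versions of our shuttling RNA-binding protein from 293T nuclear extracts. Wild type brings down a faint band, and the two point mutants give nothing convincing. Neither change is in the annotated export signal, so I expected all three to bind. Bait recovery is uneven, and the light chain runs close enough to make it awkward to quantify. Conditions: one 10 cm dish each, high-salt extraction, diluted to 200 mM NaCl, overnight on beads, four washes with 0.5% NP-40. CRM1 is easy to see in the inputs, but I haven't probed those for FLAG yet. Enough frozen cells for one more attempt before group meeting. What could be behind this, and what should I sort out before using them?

The likeliest problem is too little RanGTP. CRM1 binds most cargo weakly without it, and GTP hydrolysis during extraction and an overnight incubation lets the complex fall apart. With wild type barely detectable, uneven bait could easily explain the blank mutant lanes, so I wouldn't interpret those yet.

Before thawing anything, I'd sort out these:

- Probe the existing inputs for FLAG, plus any unbound, cytoplasmic and pellet fractions you kept. Low mutant input suggests poor expression, solubility or nuclear localization, and you'd need to match samples by bait. Equal inputs with uneven recovery point to capture or bead loss.
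- Get some GTP-loaded Ran Q69L, which resists hydrolysis and stabilizes the complex. GTPγS alone is a less reliable substitute.
- Get rid of the light chain by eluting with 3xFLAG peptide at 150 µg/ml, or detect with HRP-conjugated anti-FLAG.

For the IP, dilute to 100 to 150 mM NaCl, spin out any precipitate, and add 5 mM magnesium chloride, about 2 µM Ran Q69L and 1 mM GTP, leaving out EDTA. Bind for one to two hours at 4°C, then do three quick washes in 0.05 to 0.1% NP-40 with magnesium. Run wild type with and without Ran, plus an untagged control, and pilot this on leftover extract if you have any. A known CRM1 cargo makes a useful positive control.

If Ran boosts wild type but the mutants stay negative at equal bait, the difference may be real. Changes outside an export signal can alter its exposure through folding, oligomerization or RNA binding, and the annotation itself may be wrong. If wild type stays faint, binding may be very weak or indirect, and purified proteins would be the better test.

If you can't get Ran in time, save the cells. FLAG staining of freshly transfected cells, with and without 10 to 20 nM leptomycin B for three hours, would give you more for group meeting, provided the protein isn't already entirely nuclear.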